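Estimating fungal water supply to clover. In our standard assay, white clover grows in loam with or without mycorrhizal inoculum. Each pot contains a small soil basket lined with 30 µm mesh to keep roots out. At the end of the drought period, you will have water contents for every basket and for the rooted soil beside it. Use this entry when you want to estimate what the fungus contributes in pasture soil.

Most people start by subtracting control depletion from inoculated depletion. However, mesh in drying loam can act as a partial air gap, so hyphae may merely restore normal flow.

1. Pack replicate fungus-free cores, 5 cm high, at pot density, half with mesh across mid-height. This isolates the mesh effect.
2. Saturate, then evaporate from above, weighing twice daily and logging tensiometers 1.25 cm above and below centre. Larger potential differences with mesh at similar flux reveal a barrier.
3. Convert each pot's rooted-soil moisture to potential by retention curve, since pots dry unequally. Taking this as the upper reading, convert the corresponding lower readings into mesh and no-mesh moisture predictions. Flag extrapolation.
4. Compare baskets with both predictions, allowing for scatter, distance, and drying rate. Controls should match the mesh prediction. Only drying beyond the no-mesh prediction suggests added benefit.
5. Compare retention and conductivity in intact, mesh-free cores from both treatments, because mesh can hide structural benefits.

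Few soils have been tested, so calibrate each new one. Skip the correction if mesh has no effect across your drying range.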